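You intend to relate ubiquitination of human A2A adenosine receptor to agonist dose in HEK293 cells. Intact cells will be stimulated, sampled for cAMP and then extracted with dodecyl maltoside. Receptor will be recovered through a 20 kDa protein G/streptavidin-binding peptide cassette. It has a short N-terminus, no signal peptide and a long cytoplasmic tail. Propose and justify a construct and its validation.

Model answer. Detergent damage to signalling is the obvious concern, but stimulation is over before any detergent is added. What is present throughout is a sizeable foreign domain on a protein that must behave normally. Such a domain can cover a contact site, so its position may decide the result. When a reporter enzyme is used to follow bacterial proteins into host cells, some well-expressed fusions are delivered poorly until it is moved to the opposite end, possibly uncovering a signal.

The receptor's vulnerable contacts are with G proteins and regulators inside the cell. A cassette among them could weaken the response, so that ubiquitination would be related to a misleading dose curve.

Which end works has to be established by experiment. For A2A, the C-terminal fusion loses about 20-fold in agonist potency with unchanged antagonist affinity, whereas the N-terminal fusion signals normally. Neither the long tail nor the missing signal peptide is a sound guide. I would therefore encode two protein G domains, a TEV site and streptavidin-binding peptide ahead of the full-length receptor. Since normal cAMP does not prove normal ubiquitination, I would limit my validation claim to signalling. For that, about three clones should match untagged cells of similar Bmax in both EC50 and maximum across full CGS21680 curves.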